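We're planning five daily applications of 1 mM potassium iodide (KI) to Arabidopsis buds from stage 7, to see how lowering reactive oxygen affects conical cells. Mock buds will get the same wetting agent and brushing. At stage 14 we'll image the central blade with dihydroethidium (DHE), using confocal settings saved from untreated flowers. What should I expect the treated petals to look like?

Daily handling might provoke an oxidative response, but your mock buds will share it.

I'm more concerned that you expect an agent aimed at one step to leave the preceding step alone. Connected steps can influence each other, so a readout may even move against expectation. Bafilomycin, given to make proteins pile up undigested in lysosomes, can leave one stranded earlier, in the Golgi, probably by disturbing acidity there too.

KI removes H2O2, whereas DHE mainly reports its precursor, superoxide. If you count on dimmer petals, bright ones could persuade you that scavenging had failed. A peroxide dye alone could instead persuade you that oxidants had simply fallen.

Expect brighter petals, provisionally. Repeated KI can raise the DHE signal at maturity, by an unknown mechanism. Results elsewhere are mixed, and KI can lower superoxide staining in roots that overproduce oxidants, so establish the direction on your own schedule. Your saved settings may saturate. Set the gain on KI petals, check the mock, and then lock it. Use 40 µM DHE for 30 minutes, and give sibling petals 10 µM CM-H2DCFDA for 30 minutes and three washes to follow H2O2, setting that gain on mock. If DHE climbs while CM-H2DCFDA drops, report a shifted balance, and leave open which change reshaped the cells.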